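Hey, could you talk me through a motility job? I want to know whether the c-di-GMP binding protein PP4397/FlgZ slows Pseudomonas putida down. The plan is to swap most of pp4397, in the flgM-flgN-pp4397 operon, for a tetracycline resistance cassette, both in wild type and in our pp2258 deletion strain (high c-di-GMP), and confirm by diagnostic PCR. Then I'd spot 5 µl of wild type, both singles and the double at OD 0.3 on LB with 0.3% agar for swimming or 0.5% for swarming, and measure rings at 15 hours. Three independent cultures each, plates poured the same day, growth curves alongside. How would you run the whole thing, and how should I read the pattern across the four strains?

The cassette sits in an operon with two flagellar genes, so it could conceivably alter motility itself. However, flgM and flgN lie upstream, and polarity mainly affects downstream genes. It would have to destabilize the shared transcript or drive substantial antisense transcription, which is unlikely if you leave flgN intact and orient the cassette with the operon. Such damage would also tend to show in the single mutant.

Tetracycline can slow even resistant cells and induce an efflux pump that burdens the membrane, so omit it from the final cultures and assay plates. The chromosomal insertion needs no selection. Agar moisture matters too, especially at 0.5%, but having all four strains on each plate largely cancels it.

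I would run it as planned. Confirm both junctions and loss of the wild-type allele, disperse any clumps in the high c-di-GMP cultures before matching OD, dry plates identically, and incubate them level at 30°C. Measure diameters before the rings meet and compare them with the growth curves. Lean on swimming, since P. putida surface spreading is condition-sensitive and need not be flagellar.

I expect the pp2258 deletion to give small rings, the pp4397 single to be near wild type, and the double to recover substantially. With similar growth, that means FlgZ restrains motility when c-di-GMP is high. Partial recovery suggests additional brakes, a larger single-mutant ring suggests braking at basal levels, and no recovery means FlgZ is not required for the defect. Restoring pp4397 in the double should shrink the rings again.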